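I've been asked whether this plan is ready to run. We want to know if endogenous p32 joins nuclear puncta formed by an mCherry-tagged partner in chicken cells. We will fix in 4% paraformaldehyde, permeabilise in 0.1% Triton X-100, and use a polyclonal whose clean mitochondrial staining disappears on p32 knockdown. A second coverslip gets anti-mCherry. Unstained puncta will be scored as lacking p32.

Most people would question the antibody's specificity, but the knockdown covers that.

What bothers me is that we would infer absence from a probe proven only in other surroundings. Probes count the sites they can reach, so anything coated or tightly packed reads low. Amyloid fibrils grown with certain polymers barely light up their reporter dye although they are plentiful, possibly because polymer covers its binding grooves.

Our puncta could likewise conceal p32, and we would wrongly report it excluded. A p32 antibody can stain mitochondria, nucleoplasm and even cytoplasmic clumps while missing nuclear puncta, for reasons still unknown. Anti-mCherry would show that an antibody gets in, but could pass with every p32 epitope covered.

So the plan isn't ready. I need this same antibody tested on puncta known to contain p32. I'll put GFP on the N terminus of p32 lacking roughly its first 75 residues, since full-length protein should go to mitochondria. I'll express it alone and with the partner, stain identically with a far-red secondary, and confirm that diffuse fusion is recognised. If the antibody follows GFP into the partner's puncta, a negative means "no detectable enrichment". If it doesn't, or GFP never enters them, I'll write "undetermined".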